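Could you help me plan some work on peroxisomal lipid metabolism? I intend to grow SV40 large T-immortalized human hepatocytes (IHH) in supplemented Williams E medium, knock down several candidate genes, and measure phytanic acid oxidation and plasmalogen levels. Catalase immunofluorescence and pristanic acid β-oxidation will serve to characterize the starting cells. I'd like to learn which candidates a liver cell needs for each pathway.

Each of your readouts comes from enzymes that are made in the cytosol and then imported into peroxisomes. Catalase takes the PTS1 route. Phytanoyl-CoA hydroxylase, alkyl-DHAP synthase and peroxisomal thiolase take the PTS2 route, which needs the receptor PEX7.

IHH cells can lack PEX7. They then pass both your planned checks while being markedly deficient in α-oxidation and plasmalogens, so an important knockdown could appear to do nothing. We know this of one IHH-A5 stock, with no firm answer for other clones or early passages. I would work in this order.

1. Stain your IHH cells and HepG2 for thiolase and catalase. HepG2 imports thiolase, so its puncta confirm that the stain works.
2. Compare the patterns. If both proteins are punctate, your stock is probably free of the defect, though you should still confirm baseline α-oxidation. Diffuse thiolase with punctate catalase indicates failed PTS2 import.
3. If you want confirmation, run an immunoblot. Affected cells have no detectable PEX7 and only the unprocessed precursors of thiolase and alkyl-DHAP synthase.
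4. Measure plasmalogens against control primary skin fibroblasts, however the staining turns out. Include HepG2 if you might use it for ether lipids, since it too can have almost none.
5. Choose cells separately for each pathway. HepG2 and control fibroblasts both have much higher α-oxidation than affected IHH, and HepG2 keeps you in a liver line. For ether lipids, fibroblasts are the normal reference, although they can't establish what is specific to liver.

If your stock passes the stain and both baseline measurements, start the knockdowns in IHH. If only thiolase is diffuse, do the α-oxidation knockdowns in HepG2 and the plasmalogen knockdowns in control fibroblasts.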